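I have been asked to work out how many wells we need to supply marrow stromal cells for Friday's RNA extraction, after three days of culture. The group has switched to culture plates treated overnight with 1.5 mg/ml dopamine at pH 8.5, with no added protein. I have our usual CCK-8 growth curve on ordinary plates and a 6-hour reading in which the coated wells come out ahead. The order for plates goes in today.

I cannot scale our old curve by that early advantage, because it reflects attachment. Contact with bare polydopamine slows division, even though the free material is harmless. Since ordinary plates already work, I expect the coated signal to drop below theirs over 24–72 hours, with fewer cells of normal activity. I should therefore order extra plates.

Not every lab sees this, so I will first measure CCK-8 and DNA on both surfaces through 72 hours, checking that signal per cell matches. Wells needed then equals cells required divided by the measured 72-hour yield per coated well.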